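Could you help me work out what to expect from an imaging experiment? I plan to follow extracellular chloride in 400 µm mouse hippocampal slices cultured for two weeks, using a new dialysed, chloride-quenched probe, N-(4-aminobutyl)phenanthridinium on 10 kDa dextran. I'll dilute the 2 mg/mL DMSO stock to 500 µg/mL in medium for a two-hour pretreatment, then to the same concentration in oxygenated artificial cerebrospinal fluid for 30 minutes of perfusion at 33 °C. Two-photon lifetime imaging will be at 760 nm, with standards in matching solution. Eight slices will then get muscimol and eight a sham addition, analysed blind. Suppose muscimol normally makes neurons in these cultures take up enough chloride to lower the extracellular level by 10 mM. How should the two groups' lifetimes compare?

Chloride quenches this kind of dye by collision, following τ₀/τ = 1 + K[Cl⁻], where K is the Stern–Volmer constant. In healthy slices, a 10 mM fall in extracellular chloride would therefore lengthen the lifetime. Starting from roughly 130 mM, the increase would be at most about 8%, and smaller if quenching is weak.

That depends on the neurons surviving the loading. A new probe could be toxic, although a dialysed dextran conjugate at about 50 µM should stay mostly outside cells and carry little free dye. The much larger danger is its solvent. Going from 2 mg/mL to 500 µg/mL is only a fourfold dilution, so both the medium and the perfusate will contain 25% DMSO, roughly 3.5 M. Slice experiments normally use around 0.1%.

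Two and a half hours at that concentration will cause severe osmotic stress and membrane damage, and will probably kill many of the neurons. Muscimol drives net chloride uptake only across intact membranes with an inward electrochemical gradient, which damaged cells lose. Matching standards can correct for DMSO's effect on the dye, but cannot restore the response, and the sham slices will be equally injured.

Dextran conjugates are generally water soluble, so dissolve the probe directly in medium and artificial cerebrospinal fluid, or exchange the existing stock into aqueous buffer. Recalibrate in that solution at 33 °C, and compare propidium iodide uptake or evoked responses with and without probe, which will also tell you whether the indicator itself is tolerated.

With the DMSO removed and the slices healthy, muscimol should give lifetimes a few percent longer than sham. As the protocol stands, expect little or no reliable difference between the groups, with any shift uninterpretable as normal neuronal chloride uptake.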